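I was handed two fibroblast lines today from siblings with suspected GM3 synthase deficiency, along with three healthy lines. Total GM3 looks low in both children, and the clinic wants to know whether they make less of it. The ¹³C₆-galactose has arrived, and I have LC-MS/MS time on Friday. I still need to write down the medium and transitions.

I need healthy cells to label strongly, or a deficit will be unreadable. My instinct is to cut competing glucose, yet even low-glucose DMEM reportedly gives much less labeling, probably by slowing production. I'll keep 25 mM and add 2.5 mM tracer. Since support is limited, any reduction must wait for a daylong check at 0, 5 and 25 mM with identical tracer.

I'll also sum M+6 and M+12 for LacCer and GM3. Epimerization puts label into both hexoses, so the heavier peak should hold upward of two thirds of my controls' labeled signal.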